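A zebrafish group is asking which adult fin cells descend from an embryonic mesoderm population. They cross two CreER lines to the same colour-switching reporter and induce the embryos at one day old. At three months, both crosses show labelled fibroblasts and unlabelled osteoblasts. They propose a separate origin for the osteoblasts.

**What produces a labelled cell?** The reporter must recombine and remain detectably expressed, so both drivers share its failures.

**Can a whole class be missed?** Yes. In mice, CAG-CAT-EGFP with P0-Cre or Wnt1-Cre can miss postnatal olfactory neurons while labelling neighbours, whereas P0-Cre with ROSA26-lacZ labels some. Evidence is mixed, so check your fish.

**What should you do?** Add a reporter with another locus and promoter. Accept negatives only after demonstrating efficient recombination at one day and, following germline recombination, nearly complete osteoblast labelling at three months.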